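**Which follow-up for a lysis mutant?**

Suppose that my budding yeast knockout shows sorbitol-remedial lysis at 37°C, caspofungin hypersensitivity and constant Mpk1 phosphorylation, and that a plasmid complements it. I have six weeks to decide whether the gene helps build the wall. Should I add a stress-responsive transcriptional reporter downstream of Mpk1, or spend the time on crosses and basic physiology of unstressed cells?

**Best answer.** The reporter reads the same signal as your existing assays, and evidence with a shared weakness tends to repeat its errors. Two antibody-based maps of a protein's DNA binding can likewise miss the same sites, possibly because both are obstructed there.

Your assays all detect wall stress. Retained glycerol causes that too, by raising turgor against an apparently fortified wall, so a bright reporter could encourage a false assignment.

Take the second route. Cross in both gpd1Δ and gpd2Δ to block glycerol synthesis. Meanwhile, measure intracellular glycerol and follow lysis in 150 µg/ml Zymolyase 20T, with wild-type and no-enzyme controls. Suppression, high glycerol and slow digestion together indicate glycerol homeostasis. The opposite three results favour a wall defect.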